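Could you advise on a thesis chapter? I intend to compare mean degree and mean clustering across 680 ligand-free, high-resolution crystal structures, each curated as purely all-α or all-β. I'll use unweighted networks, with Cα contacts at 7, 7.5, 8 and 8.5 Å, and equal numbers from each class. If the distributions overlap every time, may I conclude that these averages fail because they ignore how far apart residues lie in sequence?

Mixed folds would ordinarily be my first concern, but your curation excludes them.

Notice, though, that all your settings come from one customary band. Agreement among neighbouring thresholds looks like robustness, yet they may all be too permissive in the same way. Repeating the analysis then repeats the loss of contrast, and says nothing about thresholds outside the band.

Each of your four distances probably generates triangles in both helices and sheets. I would expect four overlaps, and your chapter would pin them on the wrong cause.

You could claim overlap from 7 to 8.5 Å only. With sequence separation still ignored, the very same averages distinguish the classes near 5.5 Å, so the cutoff is chiefly responsible. Extend your series down to 5.0 Å, sampling densely under 6 Å, because the window is slim and has already collapsed at that lower end. Keep the links between sequence neighbours. Fit a logistic regression on both averages at every distance, settle on a cutoff with training data, and evaluate each class in unseen families. Then state which cutoffs succeed and which overlap.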